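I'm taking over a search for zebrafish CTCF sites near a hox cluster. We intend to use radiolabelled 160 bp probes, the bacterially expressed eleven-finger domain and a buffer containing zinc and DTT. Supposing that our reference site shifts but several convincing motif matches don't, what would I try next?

Before blaming the predictions, I should remember that our protein has been cut down for convenience. Discarded portions of a molecule may help grip the partner or keep the remainder in shape. In one antitrypsin variant, a fucose sugar stops favouring enzyme binding once the ends of its sugar chain are removed, probably because it works through them. CTCF's ends might matter too, leaving me with false negatives.

Drosophila CTCF sets a precedent, since its isolated fingers fail on some sites that the complete protein binds. That doesn't prove the same for fish, but I'd leave those blanks unresolved. I would make full-length GST-CTCF, starting in E. coli, which works for the fly protein, and check its integrity. Then I'd titrate both versions at matched molarity (picomoles = nanograms divided by kDa). With clean GST and unrelated-probe controls, any site shifted only by full-length protein counts as bound.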